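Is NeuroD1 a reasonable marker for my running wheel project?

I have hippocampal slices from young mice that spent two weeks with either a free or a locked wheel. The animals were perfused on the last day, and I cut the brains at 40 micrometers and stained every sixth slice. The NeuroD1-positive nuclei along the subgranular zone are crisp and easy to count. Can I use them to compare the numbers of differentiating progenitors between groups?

Yes, go ahead. The time to distrust NeuroD1 is when you extract bulk RNA from cultured postnatal slices, since the transcript can look unchanged for a couple of weeks despite a roughly 90% fall in new granule cells. You are counting nuclei in perfused brains that were never cultured, and NeuroD1 is a sound cellular marker there.

Code the slides, sample systematically through the dentate gyrus, and apply the same stereological counting rules throughout. Then compare the groups using one estimate per mouse, and report the result as differentiating progenitor numbers.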